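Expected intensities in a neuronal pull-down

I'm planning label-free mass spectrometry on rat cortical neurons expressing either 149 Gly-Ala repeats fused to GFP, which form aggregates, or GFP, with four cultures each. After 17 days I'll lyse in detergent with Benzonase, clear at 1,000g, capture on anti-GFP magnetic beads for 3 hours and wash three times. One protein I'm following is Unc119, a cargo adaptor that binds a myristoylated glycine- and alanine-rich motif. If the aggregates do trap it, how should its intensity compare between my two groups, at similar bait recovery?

Your comparison depends on Unc119 following the Gly-Ala portion of the bait and staying with it through the preparation. It could in principle bind GFP, but your control presents the same tag, so at similar bait recovery that binding should contribute about equally to both groups. To produce a large difference, Unc119 would have to strongly prefer clustered GFP. There is little reason to expect that, whereas its recognition of a glycine- and alanine-rich motif makes association with the repeats plausible, even without myristate.

You could also lose aggregates during clearing. However, 1,000g is gentle, and Benzonase reduces their entanglement in chromatin. Some large inclusions may pellet, but smaller assemblies should reach the beads, and trapped protein should largely survive three washes. Losses would have to remove nearly all the Unc119-bearing material to erase the difference, which is unlikely with good bait recovery.

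If the aggregates trap Unc119, expect its intensity to be clearly higher in the poly-GA pull-downs, with low or undetectable signal in the GFP controls. Use shared GFP peptides to compare bait recovery, since the repeat has no tryptic sites. If Unc119 is missing from the controls, report it as enriched without relying on an imputed fold change.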